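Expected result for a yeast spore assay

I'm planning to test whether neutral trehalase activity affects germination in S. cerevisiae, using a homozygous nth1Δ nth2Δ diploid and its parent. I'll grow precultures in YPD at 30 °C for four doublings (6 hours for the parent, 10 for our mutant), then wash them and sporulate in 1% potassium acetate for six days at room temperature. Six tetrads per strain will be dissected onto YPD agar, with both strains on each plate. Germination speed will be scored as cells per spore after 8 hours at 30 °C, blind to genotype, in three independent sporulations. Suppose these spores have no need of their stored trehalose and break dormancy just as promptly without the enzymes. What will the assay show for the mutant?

Let's split the eight hours into two parts: the time a spore takes to wake up, and the time it then spends dividing. Cells per spore works as a germination measure when the strains divide at the same rate, so we need to check whether ours do.

The precultures give us that information. Four doublings take six hours for the parent and ten for the mutant, which means doubling times of 1.5 and 2.5 hours. That is in YPD at 30 °C, essentially the conditions on our dissection plate. Matching the number of preculture doublings does nothing to remove this difference after germination, and neither does sharing a plate.

Now we give both strains the same delay, roughly four hours before exponential growth starts. In the remaining four hours, the parent manages about 2.7 doublings and reaches six cells, while the mutant manages 1.6 and reaches three. With a three-hour delay, we get about ten versus four, and with five hours, about four versus two. The gap would only vanish if the spores had barely begun dividing, or if the diploid's growth defect disappeared in its haploid progeny, which we have no reason to assume. A twofold deficit looks just like a 1.5-hour germination delay at the parent's growth rate.

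So we should expect the mutant to show roughly half as many cells per spore, around three versus six, even though it breaks dormancy just as promptly. The assay would falsely suggest slow germination. We should instead image individual spores every 15 to 20 minutes, scoring the onset of swelling and elongation, first bud emergence and subsequent division intervals separately. The earliest changes are the best comparison, because even time to first bud includes some growth.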